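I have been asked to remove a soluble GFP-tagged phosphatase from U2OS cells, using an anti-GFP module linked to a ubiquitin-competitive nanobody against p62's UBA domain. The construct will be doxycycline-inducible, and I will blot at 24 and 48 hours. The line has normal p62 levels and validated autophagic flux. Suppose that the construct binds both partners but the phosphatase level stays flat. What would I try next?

Defective autophagy would be everyone's first thought, but flux is already established in this line. I keep returning instead to the fact that I would be grabbing a protein that works as a polymer, and assuming that it stays one.

A handle can change the thing it holds, even when it is attached well away from the contacts between subunits. If it costs the protein its assembly, recruitment can succeed while the function is lost, and more or tighter binder won't be the cure. Capture requires many LC3-interacting motifs in one place. My phosphatase can't gather them, so it relies on p62 oligomers. I could spend months on linkers and induction, or wrongly declare the target resistant to autophagy.

I know of one UBA nanobody that disrupts p62 oligomers with the PB1 domain intact, for reasons nobody has established. Its degrader handles mitochondria and self-oligomerizing cargo, but not soluble cargo. Mine may or may not be like it.

So I would first run purified p62 on a sizing column with and without excess nanobody, alongside K7A/D69A, and look on gels for full-length protein shifting later toward that mutant. In cells, I would try my degrader on a mitochondrial mCherry-GFP reporter, and try p62 fused directly to the anti-GFP module on the phosphatase. If p62 shifts and both of those work, I will replace the nanobody with one that leaves p62 in the void.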